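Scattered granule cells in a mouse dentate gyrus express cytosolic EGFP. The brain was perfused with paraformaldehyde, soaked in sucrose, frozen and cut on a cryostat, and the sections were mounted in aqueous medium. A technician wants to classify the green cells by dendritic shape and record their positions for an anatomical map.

A dendrite is visible only while it holds fluorophore. Freezing and thawing breach membranes, so unfixed, air-dried sections lose soluble EGFP, apparently by leakage. Seeing shape in those sections therefore calls for an anchor, such as the multipass protein in ChR2-YFP.

This brain, however, received paraformaldehyde before freezing. Crosslinking had already immobilized the EGFP, so later membrane damage cannot release it. It follows that the existing reporter is suitable. The technician should image the sections as usual, classify cells by their dendrites and record their coordinates.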